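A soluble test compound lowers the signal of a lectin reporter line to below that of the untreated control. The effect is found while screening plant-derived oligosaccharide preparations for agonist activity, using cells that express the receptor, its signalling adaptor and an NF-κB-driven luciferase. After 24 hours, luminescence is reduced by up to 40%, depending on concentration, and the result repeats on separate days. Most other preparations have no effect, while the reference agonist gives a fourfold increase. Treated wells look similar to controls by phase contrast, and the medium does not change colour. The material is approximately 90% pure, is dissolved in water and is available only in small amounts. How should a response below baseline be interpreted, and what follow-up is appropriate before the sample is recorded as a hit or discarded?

A fall below baseline may mean that the sample binds the receptor without activating it, so keep it as a possible inhibitor. Untreated wells contain cell and serum glycans, and extra adaptor can turn weak recognition of these into a signal. This probably happens with dectin-2, but needs testing for other lectins. Normal morphology and medium colour do not exclude toxicity or assay interference.

The possibilities are:

1. The compound blocks a ligand in the culture or reduces tonic receptor signalling. Small glycans can bind without clustering receptors. Test it against the reference agonist at its EC50 to EC80. Separately, culture cells for 48 hours with a competing or nonbinding sugar (25 mM mannose or galactose, respectively, for dectin-2), then mock stimulate. A lower baseline with only the competitor, sparing the TNF response, supports glycan recognition.
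2. Cell number or protein synthesis is reduced, perhaps by an impurity. Run a fluorescent viability assay in the same wells before reading luminescence, and test a constitutive luciferase line. A six-hour exposure minimises growth effects.
3. Luciferase is inhibited, as happens with some plant phenolics. Add the sample to lysate from stimulated cells just before reading. An immediate drop indicates interference and calls for another readout, such as an NF-κB target transcript.
4. NF-κB is inhibited independently of the lectin. Test this in receptor-negative reporter cells stimulated with TNF.

To conserve material, start with the sugar and lysate tests, then use three concentrations in 384-well plates with matched water controls.

If suppression is receptor-specific, confirm it with repurified material and a binding assay before recording an inhibitory hit. Otherwise, drop it, ideally after one retest following C18 cleanup, since contaminants can mask weak agonism.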